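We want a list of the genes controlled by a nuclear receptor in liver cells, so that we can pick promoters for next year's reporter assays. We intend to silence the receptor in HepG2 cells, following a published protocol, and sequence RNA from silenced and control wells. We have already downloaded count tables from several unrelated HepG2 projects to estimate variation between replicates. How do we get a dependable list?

The list reflects the receptor only if there is receptor to remove, and your tables can test that.

Sequencing samples fragments from an RNA pool, so a gene's expected count scales with abundance, length and depth. Dividing by the total cancels depth:

Parts per million = 1,000,000 × gene count / protein-coding total.

Length remains, so compare orders of magnitude. If the modestly expressed gene TBP is well detected, a zero indicates scarcity. Unrelated projects were not selected for your receptor, so their untreated controls give independent estimates. When these consistently fall below about one part per million, the receptor is probably unexpressed, whatever one protocol suggests.

Now, the response to an siRNA combines target loss, off-target effects and noise. Without a target, the first term vanishes, yet the others still produce a gene list. Relative qPCR can conceal this because any control divided by itself equals one.

Therefore, calculate abundance first, change lines if it is negligible, and proceed only after raw Ct values and a validated antibody show clear expression in your stock.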